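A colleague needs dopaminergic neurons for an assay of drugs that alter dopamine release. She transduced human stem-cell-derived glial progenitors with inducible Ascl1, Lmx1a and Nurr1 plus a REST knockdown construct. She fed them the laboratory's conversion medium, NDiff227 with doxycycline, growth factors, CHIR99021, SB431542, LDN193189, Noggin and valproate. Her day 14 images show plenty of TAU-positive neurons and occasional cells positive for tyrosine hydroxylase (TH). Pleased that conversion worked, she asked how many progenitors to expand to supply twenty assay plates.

Counts like hers arise from two things: whether a cell becomes a neuron, and whether that neuron takes on a dopaminergic identity. TAU reports only the first, and it can look much the same in media that give very different TH yields. Her recipe, also used for fibroblasts, supports the second poorly in glial progenitors. Scaling up from it could mean growing about ten times more cells than necessary, so she should change the medium before calculating anything.

1. Start 2 µg/mL doxycycline in glial medium the day after transduction, and maintain it throughout.
2. On day 3, move to Neurobasal with B27. The base matters, because NDiff227 performs poorly even with fewer additives.
3. Leave out CHIR99021, SB431542, LDN193189, Noggin and valproate. Even brief early exposure to CHIR99021 costs TH-positive cells.
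4. Retain customary trophic support: 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP.
5. On day 14, count TH-positive cells per well and as a share of TAU-positive neurons. Confirm identity with DDC.
6. Stain for Ki67 and GFAP, since more unconverted glia keep dividing in this medium and the assay plates will hold mixed cultures.
7. Check potassium-evoked dopamine release around day 21. Release does not establish maturity, and pacemaker firing may still be missing at five weeks.

The evidence is limited, and the order among the best media is uncertain. For her line, she should cross base media with full cocktail, no CHIR99021 and no cocktail, using independent batches. She can then divide the number of TH-positive cells she needs by the new yield per progenitor plated, adding a margin for batch variation. If she later starts from adult fibroblasts, she must choose again, because they prefer an N2-based medium and benefit from CHIR99021.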